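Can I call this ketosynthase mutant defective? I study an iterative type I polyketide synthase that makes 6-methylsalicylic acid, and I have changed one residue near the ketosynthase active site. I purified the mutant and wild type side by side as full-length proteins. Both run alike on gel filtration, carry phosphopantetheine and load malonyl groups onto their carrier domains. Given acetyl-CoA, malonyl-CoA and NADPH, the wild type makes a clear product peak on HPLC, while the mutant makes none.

**Best answer:** Yes, that is the sensible reading.

A blank despite good loading can mislead when the acyl carrier protein (ACP) has been cut out of its synthase and supplied separately. Such a carrier may accept malonyl groups yet fail to work with a perfectly active ketosynthase, which is why fragment assays should include free-standing *E. coli* holo-ACP. Your proteins are full length, so each ACP is still tethered, and your wild type shows that this arrangement works in your buffer. You have no reason to add another carrier.

Finish with the ordinary checks for a mutant. Repeat the assay on an independent preparation, matching the concentrations of holo enzyme and including a blank without enzyme. Dilute a product standard to establish your detection limit, then try more mutant protein and a longer incubation to catch residual activity. Inspect the chromatogram for shunt products such as triacetic acid lactone, since these would mean that condensation still occurs.

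If nothing appears, report that the substitution lowers product formation below your detection limit.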